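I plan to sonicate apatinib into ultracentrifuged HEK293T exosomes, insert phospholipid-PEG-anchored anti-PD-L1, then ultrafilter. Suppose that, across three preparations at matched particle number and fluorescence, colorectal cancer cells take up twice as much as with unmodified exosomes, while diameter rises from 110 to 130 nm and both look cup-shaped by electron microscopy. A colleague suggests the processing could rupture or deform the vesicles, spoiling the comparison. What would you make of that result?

I'd start by asking what damage would look like. Sonication does open membranes transiently, but vesicles generally reseal. For destruction to explain a doubling in uptake, I'd expect a substantial share of the material to have become fragments or aggregates, giving a much broader size distribution and obvious debris. A rise from 110 to 130 nm is about what a PEG and antibody layer roughly 10 nm thick would add. The cup shape is a drying artefact and cannot prove that membranes are sealed, but seeing it in both samples argues against wholesale destruction. Matching particle number also compensates for vesicles lost along the way.

Next I wonder whether fluorescence means the same thing in both samples. Phospholipid-PEG can form micelles that survive ultrafiltration, escape particle counting and pick up a lipophilic dye, if that is the label. That error would affect only the modified sample. However, both particle number and fluorescence match, so a large hidden pool of dye would need a coincidental drop in vesicle brightness. I think that is unlikely to explain a twofold difference across three preparations, and a size-exclusion run would check it.

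What doesn't cancel is the rest of the modification. The engineered vesicles differ in sonication, apatinib and PEG as well as antibody. PEG usually reduces nonspecific uptake, which makes antibody binding a plausible cause if these cells express PD-L1, but this comparison cannot separate the contributions.

So I'd accept that the finished formulation is taken up about twice as well as unmodified exosomes, with no sign of damage sufficient to spoil that comparison. Before attributing the gain specifically to PD-L1 targeting, I'd compare it with identically processed vesicles carrying an isotype antibody, or show that blocking PD-L1 removes the advantage.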